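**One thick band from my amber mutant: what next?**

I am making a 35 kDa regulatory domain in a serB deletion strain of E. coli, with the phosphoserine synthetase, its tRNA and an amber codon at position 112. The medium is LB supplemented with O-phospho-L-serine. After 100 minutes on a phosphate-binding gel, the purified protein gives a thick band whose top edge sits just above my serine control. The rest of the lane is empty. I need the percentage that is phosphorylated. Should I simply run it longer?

Yes, run it longer. Phosphoserine and serine forms often need more time to separate on a Phos-tag gel, and your thick band may be an unresolved pair.

Extending the run becomes risky when a protein carries the phosphonate analog, in which CH2 replaces the bridging oxygen. That form can migrate far above both natural forms and turn diffuse by the time they separate, so it calls for an early stop. Your cultures received ordinary O-phospho-L-serine. There is no analog band to preserve, and the two closely spaced forms are exactly what you need to measure.

1. Treat an aliquot with lambda phosphatase, and incubate a matching aliquot without enzyme.
2. Load both beside your serine control, in matched buffers free of EDTA. Use less protein than before if the lane was overloaded.
3. Extend the run until there is clear background between the shifted and unshifted positions, taking care to keep the protein on the gel.
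4. Stain the gel and image it below saturation. Assign the phosphoserine band by its disappearance after phosphatase treatment, with a corresponding gain at the serine position.
5. Subtract background in the mock-treated lane and calculate 100 × shifted / (shifted + unshifted).
6. Check the same aliquots on regular SDS-PAGE to make sure that a contaminant or degradation product is not supplying one of the bands.
7. Confirm phosphorylation at position 112 by tandem mass spectrometry. Include serine and glutamine in the search, since unshifted protein can come from phosphate loss or near-cognate reading of the amber codon.

Once you have a time that separates the pair cleanly, use it for subsequent batches.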